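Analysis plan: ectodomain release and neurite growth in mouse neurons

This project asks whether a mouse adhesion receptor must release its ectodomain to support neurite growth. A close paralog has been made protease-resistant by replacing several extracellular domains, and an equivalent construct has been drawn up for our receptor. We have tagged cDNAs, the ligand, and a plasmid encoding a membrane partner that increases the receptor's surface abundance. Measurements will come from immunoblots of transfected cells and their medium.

Rationale. The borrowed design will be treated as unvalidated. The Frazzled domain swap that protects fly Robo1 leaves Robo3 cleavable in cultured cells and eliminates its detectable binding to RPTP69d, a partner that boosts surface levels. That narrow evidence cannot predict our receptor's behavior, but a similar failure would make poor surface delivery look like a need for shedding. We will therefore test resistance and partner function separately.

Mapping. Receptor bearing a different tag at each end will be detected in lysate and medium. We will locate the cut by comparing deglycosylated fragments with truncation standards, using mass spectrometry if the position remains ambiguous. Inhibitors and knockdown will establish whether the paralog's protease is responsible.

Candidates. Several small deletions and length-preserving substitutions will cover the mapped region, leaving folded domains intact where possible. Wild type and the borrowed chimera will accompany them through all assays at comparable expression.

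Cleavage. From unsaturated cytoplasmic-tag signals, we will compute F / (F + L), where F is fragment and L is full-length receptor. Passing requires a clearly lower value than wild type and less released ectodomain.

Binding. Each candidate must co-immunoprecipitate both the ligand and the membrane partner. Ligand binding alone is insufficient, because the two contacts may depend on different regions. Even small edits beside the membrane could disturb the partner.

Surface regulation. We will divide surface-biotinylated receptor by input receptor, with and without partner coexpression. The partner must increase this ratio about as much as it does for wild type. Presence at the surface will not count as a pass.

Decision. Only candidates satisfying every criterion will enter neurite assays, and their cleavage will be measured again in neurons. If none combines resistance with normal partner binding, growth defects will be reported without attributing them solely to shedding.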